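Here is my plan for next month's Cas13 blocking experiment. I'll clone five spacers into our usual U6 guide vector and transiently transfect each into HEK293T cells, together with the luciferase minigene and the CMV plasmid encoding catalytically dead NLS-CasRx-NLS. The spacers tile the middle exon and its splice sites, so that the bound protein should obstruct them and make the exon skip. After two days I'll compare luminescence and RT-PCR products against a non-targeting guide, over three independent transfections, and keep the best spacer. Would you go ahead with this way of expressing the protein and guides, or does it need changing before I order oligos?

The first thing to settle is whether protein, guide and target will meet. U6 transcripts stay largely in the nucleus, the two localisation signals send CasRx there, and splicing happens there too. Nuclear guide retention could hamper an experiment on cytoplasmic mRNA, but here it helps.

Next I wonder what the protein does apart from binding. Inactivating the HEPN nuclease sites removes target cleavage and the associated collateral RNA damage, so those should not depress luciferase. Guide processing uses separate chemistry and is retained, which is harmless for these single guides.

The bound complex could also remain on an exon-containing transcript and affect its export or translation, changing luminescence without changing splicing. That would matter with luciferase as the only readout, but RT-PCR will show directly whether the skipped product increases relative to the included one. The non-targeting guide accounts for the general burden of expressing the protein and a small RNA.

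Polymerase III has its own side effect, in that it terminates at runs of thymidines. A spacer covering the polypyrimidine tract is complementary to it and therefore purine-rich, so that site poses little problem. Cotransfection is efficient in HEK293T cells, two days allows ample fresh reporter transcription, and five positions give a reasonable chance of finding an effective one.

I would go ahead with this expression scheme unchanged. When ordering, I would just confirm that the usual vector supplies the CasRx direct repeat upstream of the spacer, and that each spacer is antisense to the pre-mRNA with no run of four or more Ts. I am fairly confident that the arrangement is sound, although the amount of skipping will probably vary considerably between spacers.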